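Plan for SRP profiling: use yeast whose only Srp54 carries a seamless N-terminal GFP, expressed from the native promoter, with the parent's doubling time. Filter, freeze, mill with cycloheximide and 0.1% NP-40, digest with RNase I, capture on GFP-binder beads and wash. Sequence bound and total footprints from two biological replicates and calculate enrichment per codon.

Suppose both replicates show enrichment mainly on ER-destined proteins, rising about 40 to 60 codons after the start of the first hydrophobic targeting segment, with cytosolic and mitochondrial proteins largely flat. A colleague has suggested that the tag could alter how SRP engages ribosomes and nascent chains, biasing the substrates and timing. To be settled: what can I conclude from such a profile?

For the tag to account for this profile, it would have to change substantially which chains SRP recognises or when it binds them. The strain argues against that. Yeast with seriously impaired SRP grow slowly, and here the fusion is the only Srp54, is expressed from its own promoter and supports the parent's doubling time. There is also no untagged Srp54 to outcompete it for particular substrates.

The profile gives separate support. The ribosomal exit tunnel holds roughly 30 to 40 residues, and a hydrophobic targeting segment is roughly 10 to 20 residues long. A rise 40 to 60 codons after the segment starts therefore falls just where it becomes exposed. A tag that appreciably delayed engagement would push the rise downstream, while one that made binding indiscriminate would raise the cytosolic and mitochondrial proteins. Neither appears in either replicate. Small changes in affinity remain possible, but they would not create this combination of selectivity and position, so the tag gives no reason to discount the result or build another strain.

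The conclusion is that SRP associates cotranslationally and selectively with ribosomes making ER-destined proteins, and that binding typically rises as the first hydrophobic targeting segment emerges from the tunnel. Reproducibly enriched proteins can be listed as SRP-bound substrates, with each rise marking the approximate onset of stable engagement, while cytosolic and mitochondrial nascent chains are largely passed over.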